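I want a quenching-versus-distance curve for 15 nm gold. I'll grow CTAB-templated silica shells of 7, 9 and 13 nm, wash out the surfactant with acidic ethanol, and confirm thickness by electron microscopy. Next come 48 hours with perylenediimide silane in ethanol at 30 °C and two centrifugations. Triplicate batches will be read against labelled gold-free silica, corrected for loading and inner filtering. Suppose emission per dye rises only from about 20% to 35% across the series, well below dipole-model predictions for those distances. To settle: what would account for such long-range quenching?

Let's first ask where the dye ends up. Microscopy gives us the shell thickness, but washing out CTAB opens channels roughly 2 to 3 nm wide, running towards the gold. A perylenediimide silane is roughly 1 nm across its narrow dimension, so it can enter.

Now we compare rates. Free diffusion across 13 nm takes around a microsecond. Even slowed a millionfold, it takes seconds, and we allow 48 hours, with silane grafting in ethanol being slow. We also compare areas. Assuming 40% porosity and 3 nm pores, the thickest shell has roughly 18,000 nm² of internal wall against 5,000 nm² outside. Most binding sites are therefore inside, and centrifugation won't remove dye grafted there.

Is that enough? With uniform filling, roughly 60% of the dye in the thinnest shell lies within 5 nm of the gold, where quenching is strong, as does 20% in the thickest. Much of the remainder is partly quenched. That gives us a large deficit, and adsorption at exposed gold would deepen it and flatten the curve.

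We should also consider perylenediimide stacking. Our gold-free reference cancels that self-quenching only if its porosity and local dye density match. It could contribute, especially to the low value at 13 nm, but if the reference is bright and the spectra agree, it is secondary.

So the likeliest explanation is ordinary short-range quenching of dye that has entered the pores. Shell thickness is only an upper limit on separation, and this curve would not establish long-range quenching. We should use dense silica, or seal the pores before labelling and remeasure the thickness, keeping dye loading low. We would expect the present particles to show a broad lifetime distribution with a very fast component, and the sealed ones to be brighter, with a steeper rise closer to the dipole prediction.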